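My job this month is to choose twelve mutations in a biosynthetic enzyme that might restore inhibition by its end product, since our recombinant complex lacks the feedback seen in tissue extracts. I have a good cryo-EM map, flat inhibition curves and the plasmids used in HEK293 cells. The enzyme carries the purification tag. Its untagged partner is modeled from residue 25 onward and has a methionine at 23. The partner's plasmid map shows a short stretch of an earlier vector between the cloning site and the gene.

Every mutation I choose assumes that the partner is whole, and nothing here establishes that. The old vector bases might send initiation to methionine 23. Losing 22 residues, roughly 2.4 kDa, could abolish feedback while leaving assembly and map quality untouched. I would then be mutating the enzyme to repair a cloning problem.

So I will first reamplify the partner with only a clamp, restriction site and Kozak element before its coding region. I will leave residue two alone, even if alanine would improve the Kozak match, and add no N-terminal tag. Alongside it I will make a construct starting at 23, then sequence both from promoter through downstream junction.

I want to see the cleaned partner as a single band above that control on a high-resolution gel, with our existing stock in the next lane. Then I will measure specific activity and end-product inhibition for all three complexes and the bare enzyme.

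This is only a suspicion, which mass spectrometry can test. If cleaning restores feedback, the mutations are unnecessary. Otherwise, I will design them once the terminus is confirmed.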